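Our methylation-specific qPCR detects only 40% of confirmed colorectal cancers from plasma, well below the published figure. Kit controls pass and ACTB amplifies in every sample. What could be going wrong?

Most likely, too few tumor molecules reach the PCR. ACTB comes mainly from blood cells, so it amplifies even when tumor DNA has been lost. I would check these in order:

- Input may be too low. Extract 3.5 to 4 mL of plasma with a cell-free DNA kit, use a conversion kit suited to short fragments, and run the whole eluate in triplicate.
- Your patients or scoring may differ from the paper's. Stage I cancers shed little DNA, samples taken after treatment often turn negative, and requiring two positive wells instead of one lowers sensitivity.
- Handling may be adding leukocyte DNA, suggested by unusually early ACTB. Separate EDTA plasma within four hours and spin twice.
- The assay may miss your tumors. Keep amplicons under about 100 bp and confirm methylation in matched tissue.

First, split your results by stage and rescore with the published rule, checking specificity in controls. Then spike healthy plasma with about 10, 30 and 100 copies of fragmented methylated DNA, and compare it with the same amounts added directly to the PCR after conversion. Failure only in plasma points to losses or inhibition, while failure in both points to the PCR.

If recovery is good, 40% may be real for an early-stage cohort, and adding a second marker is your best next step.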